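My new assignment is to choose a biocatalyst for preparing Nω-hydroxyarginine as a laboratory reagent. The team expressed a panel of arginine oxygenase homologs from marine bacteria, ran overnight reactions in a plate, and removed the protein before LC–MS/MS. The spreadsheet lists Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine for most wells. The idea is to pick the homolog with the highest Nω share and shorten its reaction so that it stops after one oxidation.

Shortening the reaction only works if the Nω isomer comes before the dihydroxy compound. It might come afterward. Dihydroxyarginine can fall back to a monohydroxy form on its own, so a homolog that always starts at Nδ could top this ranking just by making plenty of unstable final product. Wells injected last would also have had longer to decay. Blank wells would look clean either way, since they never make that product.

Before choosing, I need to see what changes once the protein is gone.

1. I will rerun the leading candidates as time courses, staggering them so that each quenched, filtered sample waits equally briefly for injection.
2. I will include an internal standard and verify isomer-specific fragments with authentic compounds. A merged monohydroxy peak would hide which isomer changes.
3. I will seal the filtrates, leave them at room temperature, and measure them again that evening, the next day and the next week. This is the main test. If Nω rises while the dihydroxy compound drops, at least some of it forms without a catalyst.
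4. I will fit calibrated dihydroxy concentrations to D(t) = D₀exp(−kt) and divide Nω gained by D lost to get f. I can then compare fresh Nω levels with f·k·∫D dt over reaction and handling. This is approximate because quenching may alter k, so only a clear excess will count.
5. I will feed each candidate the two isomers separately to see which it oxidizes further, and check whether Nω appears before or after the dihydroxy product when starting from arginine.

Support for this breakdown route is narrow, and these homologs may really differ. One that makes Nω before any dihydroxy product appears deserves development. If breakdown explains all of a candidate's Nω, stopping it early would mainly give us the wrong isomer.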